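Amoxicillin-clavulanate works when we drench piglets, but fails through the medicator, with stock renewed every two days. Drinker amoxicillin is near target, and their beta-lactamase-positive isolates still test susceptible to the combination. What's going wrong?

Most likely the clavulanate is degrading in the stock. It is considerably less stable in solution than amoxicillin, especially when warm, concentrated or alkaline, so the piglets may be drinking essentially unprotected amoxicillin. Neither your amoxicillin assay nor the susceptibility test would reveal that.

To check, assay clavulanate in stock and drinker water at 0, 6, 12, 24 and 48 hours. Freeze samples immediately on dry ice and store them at -80°C, or losses in transit will mislead you. Falling stock levels confirm it, while good stock with low drinker levels points to losses in the lines, which need cleaning and flushing.

Meanwhile, mix fresh at least twice daily in a clean, covered plastic container and keep it cool. Clavulanate is most stable around pH 6 to 6.5, so check the pH and avoid adding acidifiers or alkaline solubilisers. Discard leftovers instead of topping up.

If clavulanate holds up, the next suspect is intake, since sick or suckling piglets drink little and sipping gives lower peaks than a drench. Meter consumption, allow for spillage and compare the mg/kg with your drench. Adjust the concentration accordingly, giving the daily dose as two freshly mixed pulses of about four hours each. Keep drenching any piglets that aren't drinking, and return to that for the group if pulsing fails.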